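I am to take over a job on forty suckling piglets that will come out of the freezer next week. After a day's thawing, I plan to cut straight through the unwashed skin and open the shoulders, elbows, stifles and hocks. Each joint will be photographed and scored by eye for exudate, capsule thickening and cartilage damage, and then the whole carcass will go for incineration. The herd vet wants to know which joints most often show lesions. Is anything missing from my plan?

Cutting through the skin of thawed piglets makes me think of alcohol and a burner. If I were swabbing these joints, I would apply 70% alcohol and then flame for 2–4 seconds, because the flame on its own leaves roughly two cultures in three mixed, and the pair brings that down to just under one in three.

But all I am collecting is scores and photographs, and the carcasses go straight to the incinerator. Nothing will be cultured. Any bacteria that my knife carries inward cannot produce pus, thicken a capsule or erode cartilage in the minute before I look. Wherever the mixed growth on swabs comes from, disinfecting the skin would not change a single score.

My effort belongs in consistent scoring. I'll open the same joints on both sides of every piglet, since lame piglets often have several affected, and use one scale under good light. I'll wear gloves, keep the blade off the cartilage and open the joints as planned, with no skin disinfection.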